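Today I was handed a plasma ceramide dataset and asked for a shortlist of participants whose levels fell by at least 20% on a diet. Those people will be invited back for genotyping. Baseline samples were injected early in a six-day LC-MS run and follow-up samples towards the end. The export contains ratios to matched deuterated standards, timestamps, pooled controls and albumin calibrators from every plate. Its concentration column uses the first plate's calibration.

Before naming responders, I need to know that both visits are on the same scale. Matched labels do not guarantee that for ceramides. A slope that sank by a fifth during the week could put an unchanged person on my list.

I will therefore rebuild the concentration column first. Each calibration series gets its own line, weighted by 1/concentration. Each sample and control then becomes (ratio − intercept)/slope, taken from the valid line nearest its timestamp. One combined line would leave any false decline intact.

Next I will plot slopes and controls over time and compare the controls' coefficient of variation (CV) before and after. I need the corrected controls to be flat, without jumps where the curves change.

Even then, a difference between two single measurements has a relative standard deviation near √2 × CV. If the CV were 15%, that would be about 21%, as large as the cutoff. Unless the controls show stability and much better precision, I will have candidates' paired samples remeasured in interleaved replicates beside fresh standards before anyone is invited.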